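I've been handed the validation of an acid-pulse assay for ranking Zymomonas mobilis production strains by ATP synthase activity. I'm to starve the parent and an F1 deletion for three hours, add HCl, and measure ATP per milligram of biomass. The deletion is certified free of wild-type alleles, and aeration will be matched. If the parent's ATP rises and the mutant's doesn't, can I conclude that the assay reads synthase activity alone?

The standard worry in this polyploid organism is a surviving gene copy, but the certification disposes of that.

What bothers me is that the whole claim hangs on one broken strain doing nothing. Biological functions are interconnected enough that a single lesion can silence several, and I would see only their combined absence. The viral protein Rev is like this: a mutation chosen to prevent self-association also upsets its nuclear localization, making self-association look indispensable for exporting RNAs that hardly need it.

My equivalent would be a mutant that can't raise its ATP much by any route. That is how the starved F1 deletion behaves, even given glucose, though no one knows why. And an FO deletion, with a healthy glucose response but no proton channel, still gains some ATP after acid. I could end up ranking strains partly on an unidentified process and calling it synthase activity.

So a flat trace wouldn't validate the assay. I'll request the FO deletion too, and divide each starved batch three ways: acid, mock and 5 mM glucose. Any mutant lagging well behind its parent on glucose won't be used as background. For one that matches, I'll subtract its mock-corrected acid rise, and provisionally attribute only the difference to intact synthase.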